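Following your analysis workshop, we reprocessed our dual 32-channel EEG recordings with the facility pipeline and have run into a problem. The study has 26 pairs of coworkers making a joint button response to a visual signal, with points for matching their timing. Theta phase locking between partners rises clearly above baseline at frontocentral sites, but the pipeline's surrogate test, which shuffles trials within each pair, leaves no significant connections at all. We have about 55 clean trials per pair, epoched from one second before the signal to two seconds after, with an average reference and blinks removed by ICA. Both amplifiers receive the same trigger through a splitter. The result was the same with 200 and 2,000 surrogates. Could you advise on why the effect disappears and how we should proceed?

Most likely, the signal evokes theta at the same latency in both brains. Shuffling preserves that, so the rise is real but doesn't demonstrate interaction. More surrogates won't help.

1. Plot each person's intertrial phase coherence and the surrogate phase locking. If both rise with your effect, the shared response explains it.
2. Subtract each person's ERP from their trials and rerun, remembering that similar press times can still produce locking.
3. In case correction across 1,024 connections hides a small effect, test one frontocentral theta average, observed minus surrogate, across the 26 pairs. Label this exploratory.

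If nothing survives, report no detectable coupling beyond the shared response, with a confidence interval. Next time, add a condition where both respond independently to the same signal. Fast reactions can win without coordination, though this varies, so check whether presses are fast and shuffled pairs score equally well. If so, pilot narrower margins for fast presses, telling players that speed makes it harder.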